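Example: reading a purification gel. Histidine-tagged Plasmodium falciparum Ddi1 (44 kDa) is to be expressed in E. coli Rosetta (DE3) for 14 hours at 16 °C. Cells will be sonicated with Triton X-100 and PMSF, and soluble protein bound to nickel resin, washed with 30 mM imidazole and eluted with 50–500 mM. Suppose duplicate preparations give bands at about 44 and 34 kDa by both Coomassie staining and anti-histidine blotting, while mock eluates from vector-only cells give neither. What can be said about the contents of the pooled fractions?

Let's follow the protein through and ask where a second band could arise. Rosetta supplies rare tRNAs, but an AT-rich Plasmodium gene can still give incomplete products during 14 hours of expression. Sonication releases host proteases and can warm the lysate. PMSF inhibits serine proteases but leaves metalloproteases and aspartic proteases active, and Ddi1 itself has an aspartic protease domain. Triton is mild and shouldn't cut anything, although carryover would inflate absorbance at 280 nm. So a shortened Ddi1 is quite plausible.

Could the 34 kDa band instead be a host protein? Nickel captures histidine-rich E. coli proteins, and some survive a 30 mM imidazole wash. But this one would have to be abundant enough for Coomassie, react with the antibody, and be absent from both the mock stain and the mock blot. A host protein induced by expression stress could escape the mock comparison, but it is unlikely to meet all those conditions.

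Could we have made the fragment while preparing the gel? Nickel can promote cleavage at certain sequences, but mainly with prolonged warm, alkaline exposure. Imidazole can promote hydrolysis during boiling, and heat can break Asp-Pro bonds. Brief heating usually gives only faint fragments, so this is unlikely to explain a substantial band, and an aliquot heated at 70 °C would check it cheaply.

We can therefore say that the pool very likely contains full-length tagged Ddi1 and a reproducible, roughly 34 kDa form that retains the tag. With a single terminal tag, about 10 kDa is missing from the opposite end. Since Ddi1 dimerizes, the two forms may also pair with each other. The gel doesn't distinguish self-cleavage from host proteolysis or incomplete translation; mass spectrometry would map the fragment, and a catalytic aspartate mutant would test self-cleavage. Any activity we measure in this pool belongs to the mixture.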